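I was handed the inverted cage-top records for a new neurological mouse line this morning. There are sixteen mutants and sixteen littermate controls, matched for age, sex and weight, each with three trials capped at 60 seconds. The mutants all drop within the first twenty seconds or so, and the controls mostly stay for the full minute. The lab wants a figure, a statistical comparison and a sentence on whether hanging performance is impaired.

First I should ask whether these times could be hiding anything. That happens when impaired mice stay up as long as healthy ones by keeping still, hooking their hind paws and curling their tails around the bars. Matching times then say little about strength, and I would need to score their holds and move to a thin rod.

These mutants, though, are all off the lid within about twenty seconds. Whatever holds the grid offers, they are not keeping the animals up. The test already separates the groups, so I can analyze it as it stands.

1. I'll check animal identities against genotypes and look for missing trials or entry errors.
2. I'll mark each trial as a fall or a completed minute. A completed minute is censored, because I know only that the mouse could hang at least that long.
3. I'll keep the mouse as the unit. Three trials do not triple my sample size.
4. I'll plot every animal's time by genotype and trial, with the cutoff drawn in, so that any practice or fatigue effect is visible.
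5. Since many control times are censored, I'll compare genotypes with a log-rank test for each trial and apply a Holm correction across the three.
6. I'll report the proportion of each group completing the minute, with confidence intervals, and the mutants' median latency. Wherever more than half the controls finish, I'll give their median as over 60 seconds.

Assuming the records check out, my sentence will say that mutants fell from the inverted cage top earlier than their littermates, showing impaired hanging performance. The groups are matched for weight, so a heavier load does not explain it. I won't turn seconds into a percentage loss of muscle force, because hanging also takes coordination and endurance. The existing records answer the lab's question, and I'll start on the figure.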